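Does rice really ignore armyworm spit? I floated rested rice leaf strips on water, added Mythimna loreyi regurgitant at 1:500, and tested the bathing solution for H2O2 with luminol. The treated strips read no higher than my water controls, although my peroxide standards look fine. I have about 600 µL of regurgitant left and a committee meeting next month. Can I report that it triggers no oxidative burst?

Best answer: Most people would first change the dose or boil the sample, but neither is likely to help. These secretions suppress luminol light even at 1:500 and can hide a real burst completely. The inhibitor appears to be a small molecule, and diluting it also dilutes your elicitor.

Dialyze the unheated regurgitant against cold water using a 3.5 kDa membrane. Apply what stays inside at about 1:100, and read before treatment and at one, three and five hours, alongside water controls. Small elicitors may escape, so your conclusion covers only the retained fraction.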